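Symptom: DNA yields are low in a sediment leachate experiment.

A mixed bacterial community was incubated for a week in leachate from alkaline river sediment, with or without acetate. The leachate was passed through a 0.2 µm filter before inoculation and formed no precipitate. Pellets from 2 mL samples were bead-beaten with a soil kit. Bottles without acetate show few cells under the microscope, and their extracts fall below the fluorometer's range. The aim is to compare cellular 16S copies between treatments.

Poor yield in sediment work can come from the grains themselves. When they share a bead tube with cells, even at the recommended load, they can cause a loss greater than the DNA gained from attached bacteria. Removing them before lysis may then help. That remedy has a mixed record across laboratories, so anyone extracting actual sediment should verify it by spiking intact cells and comparing extractions with and without solids.

This leachate, however, was filtered and stayed free of precipitate. No grains reached the tubes, so direct lysis of the whole pellet remains correct. The microscopy points to a simple shortage of cells. Handle these as routine low-biomass samples.

1. Harvest more liquid, such as 20 mL per bottle, and record the volume. Mix first so that settled cells are sampled.
2. Spin for 30 minutes at 10,000×g and 4 °C. Mark the outer wall of each tube, since the pellet may be invisible, and pipette the liquid away from the opposite side.
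3. Rinse the marked area with the kit's lysis buffer and transfer all of it to the bead tube.
4. Beat and purify according to the kit instructions, using identical settings for both treatments. Take uninoculated leachate and a reagent blank through the same steps.
5. Elute in the smallest volume the manufacturer recommends to keep the DNA concentrated.
6. Measure 16S copies by digital PCR, which detects far less DNA than a fluorometer. Assay each extract neat and diluted fivefold. Agreement after correcting for dilution argues against inhibition.
7. Calculate copies per mL as eluate concentration in copies/µL × elution volume in µL ÷ mL harvested.
8. Compare treatments across replicate bottles, provided their signals stand clearly above the blanks. If they do not, collect a larger volume and repeat.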